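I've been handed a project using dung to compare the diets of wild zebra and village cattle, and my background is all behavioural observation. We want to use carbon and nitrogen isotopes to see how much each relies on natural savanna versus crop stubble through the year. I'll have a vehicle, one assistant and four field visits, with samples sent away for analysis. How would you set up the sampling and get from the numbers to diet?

First check which crops are grown. Maize, sorghum and millet are C4, like most tropical savanna grasses, so carbon won't separate them, and nitrogen alone is unreliable. Pilot the plants, and if they overlap, add dung DNA metabarcoding and your feeding observations.

Visit in the wet season, before harvest, just after it and late in the dry season. Each time, collect about 20 fresh dungs per species across several herds, plus five to ten samples per main forage. Record GPS positions, dry promptly at 60°C, grind, and keep separate DNA subsamples in ethanol. Arrange export permits early.

Dung reflects the last few days' food. Add about 1‰ to its δ13C and subtract roughly 2 to 3‰ from δ15N to approximate diet. If sources separate, estimate proportions in MixSIAR, with herd as a random effect.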